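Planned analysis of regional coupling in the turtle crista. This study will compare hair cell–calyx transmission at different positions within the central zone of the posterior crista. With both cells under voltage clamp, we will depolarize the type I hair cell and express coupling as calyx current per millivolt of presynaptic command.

In young mouse cristae, an unsealed hair cell pipette can evoke calyx currents resembling transmission, which is reason to verify our turtle pairs presynaptically.

With leak subtraction and whole-cell cancellation disabled, each protocol will begin and end with ±10 mV steps around −100 mV and a series from −130 to 0 mV. Whatever its filling solution, the hair cell electrode must show a seal exceeding 100 MΩ, membrane capacity transients and, unless blocked, voltage-gated currents. Sweeps that fall short will be omitted from the regional comparison, however persuasive the calyx response.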